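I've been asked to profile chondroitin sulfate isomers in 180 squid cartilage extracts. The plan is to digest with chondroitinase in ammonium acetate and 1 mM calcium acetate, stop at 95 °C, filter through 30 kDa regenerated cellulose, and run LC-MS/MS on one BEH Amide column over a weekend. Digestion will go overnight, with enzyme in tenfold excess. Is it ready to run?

Incomplete digestion is the obvious worry, but that much enzyme for that long should cover it. I'm less sure about what we add for the reaction and never take out. Stopping an enzyme leaves its small helpers in solution, and anything reused downstream meets them with every sample, so even a trace may matter.

Here calcium will survive the heat, pass the filter and reach the column 180 times. BEH Amide reportedly loses separation quickly with similar digests unless EDTA is added, probably because of the calcium. My isomers could merge and read high, making late extracts look like a different kind of cartilage. That rests on one laboratory's experience, so for squid it's only a suspicion.

Still, I'll add EDTA to protect the column, even though heat stops the enzyme. It goes in after digestion and before heating, at 2.5 mM final, or 5.3 µL of 50 mM stock per 100 µL. Marine tissue may bring its own calcium and magnesium, so I'll measure those and raise the dose if needed to keep an excess. Repeated injections of a pooled extract should show whether resolution holds.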